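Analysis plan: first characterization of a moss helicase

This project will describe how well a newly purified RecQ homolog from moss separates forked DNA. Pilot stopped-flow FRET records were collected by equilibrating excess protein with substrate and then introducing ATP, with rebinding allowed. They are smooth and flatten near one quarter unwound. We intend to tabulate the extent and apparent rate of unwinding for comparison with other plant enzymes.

We will first repeat the assay with the protein preincubated in ATP and magnesium and the reaction started by DNA. The pilot order will run alongside it, with the same incubation time, temperature and final concentrations. Tabulating the pilot alone could make the enzyme look about half as capable as it is.

Fitted total amplitudes and rates will be listed separately for each order. Because the precedent is a single yeast helicase, we will not assume a gain. Reannealing, inactive protein and ATP depletion will be considered once this comparison is complete.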